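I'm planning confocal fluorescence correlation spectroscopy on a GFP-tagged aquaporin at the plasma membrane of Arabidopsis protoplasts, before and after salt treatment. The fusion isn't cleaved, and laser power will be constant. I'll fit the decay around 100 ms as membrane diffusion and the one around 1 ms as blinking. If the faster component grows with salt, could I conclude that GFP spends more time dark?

Not from that alone. You would be attributing everything in a deep sampling volume to one thin layer, and a detector that cannot tell residents from nearby material reports them as one. PCR on whole tsetse flies has this difficulty: parasites merely swallowed with blood are scored as infections.

Your focus reaches well into the cytoplasm, where aquaporin on internal membranes is as detectable as that blood meal. If salt moves protein inward, you could report darker GFP while overlooking a loss of surface channels.

In adrenergic receptor measurements, the millisecond decay can come from membrane-bound protein diffusing inside the cell, with no cleaved fluorophore involved. Whether that holds in protoplasts needs checking. Record a few cells from each condition at your normal pinhole diameter and at twice that. Crossing a larger volume takes longer, whereas blinking should keep its timing. If the fast decay slows, fit the sum of slow 2D and fast 3D diffusion, multiplied by photophysics initialized at 5–10 µs, and report any growth as a larger amplitude of fast intracellular diffusion.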